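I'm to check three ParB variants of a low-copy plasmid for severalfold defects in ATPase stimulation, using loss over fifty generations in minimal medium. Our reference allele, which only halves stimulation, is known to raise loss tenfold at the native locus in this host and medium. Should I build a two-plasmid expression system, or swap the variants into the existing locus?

I'd be inferring an activity from a downstream outcome, which fails if there is activity to spare. Mini-F behaves that way: with its partition genes beside the centromere, a sixfold deficit barely affects stability, and it takes supply from another plasmid to expose it.

But such concealment requires loss to stay flat as activity begins to fall. Our reference shows that a mere halving already registers under my exact conditions, so a larger deficit should too.

I'll swap the variants into the existing locus, grow three unselected cultures of each alongside wild type and the reference, and compare loss per generation.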